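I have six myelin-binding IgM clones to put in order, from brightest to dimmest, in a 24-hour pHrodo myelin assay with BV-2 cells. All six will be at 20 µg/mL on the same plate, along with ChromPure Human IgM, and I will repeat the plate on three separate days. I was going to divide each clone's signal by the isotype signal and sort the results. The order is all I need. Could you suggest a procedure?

A hurried write-up might label your values "fold stimulation", and that label could be wrong. In BV-2 cells given pHrodo-labelled rat myelin in low serum, this isotype can sit below vehicle over 24 hours. Dividing by it then overstates any gain over basal uptake, which has to be judged against vehicle.

You are asking only for an order, though, and all six clones share a dose, a plate and a denominator. Dividing six numbers by the same positive number cannot rearrange them. A dim isotype would raise every score by the same factor, so your analysis is sound.

1. Bring the clones and the isotype into the same buffer and confirm their concentrations. Unequal dosing really could change the order.
2. Seed the cells evenly and scatter each clone's replicate wells across the plate, so that none is confined to an edge.
3. Add the antibodies and equal amounts of one myelin preparation. Medium with 0.5% serum that has not been heat-inactivated will keep complement available.
4. Collect images at two-hour intervals through 24 hours. Remove background, integrate each well's curve and average the replicates.
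5. Divide each clone's average by the isotype average from that plate.
6. Take the logarithm of each score and average it across the three days. Because every clone appears on every plate, the isotype shifts all six averages equally.
7. Sort the averages. To see how firmly two neighbours are separated, calculate their log difference on each day and put a confidence interval around its mean. The isotype cancels out of that difference entirely.

Go ahead with your normalisation, label the axis "signal relative to isotype", and report the sorted list as your ranking.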